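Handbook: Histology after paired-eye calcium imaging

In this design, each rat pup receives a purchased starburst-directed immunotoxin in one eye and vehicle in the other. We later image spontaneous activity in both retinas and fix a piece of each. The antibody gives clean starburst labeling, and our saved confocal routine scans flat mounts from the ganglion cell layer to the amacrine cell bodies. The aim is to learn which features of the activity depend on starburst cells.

1. Cut the fixed pieces vertically. The saved scan ends before it reaches the horizontal cells, which a starburst immunotoxin can deplete as heavily as its target. Clean labeling cannot exclude this, because death depends on what living cells take up and tolerate. Sections expose every layer and allow several stains.

2. Use tissue from the imaging age and the same eccentricity in both eyes, since density varies with age and location.

3. Stain first for ChAT, second for calbindin or another marker that includes horizontal cells, and third for Brn3a. The second stain matters most, because surviving ganglion cells and healthy-looking photoreceptors can accompany severe horizontal cell loss. Establish the patterns in vehicle eyes first. Calretinin labels horizontal cells in ferret, for example, but that does not carry over to every species.

4. Tally each class by shape and position, looking for horizontal cells along the outer edge of the inner nuclear layer. A combined tally can conceal the disappearance of a sparse class.

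5. Measure retinal thickness with DAPI to catch tissue loss that the markers miss.

6. Convert counts to cells per millimeter and calculate loss = 1 − (treated-eye density / vehicle-eye density) for each class. Each pup is one replicate. Set every loss beside the starburst loss, and show its uncertainty, because a few pairs may leave a real reduction nonsignificant.

7. Check any unexpected deficit with a second marker, since a living cell can stop expressing the first.

8. Word the conclusion to fit the counts. If another class is substantially reduced, or horizontal cells were not counted, report a treatment effect with the starburst contribution unresolved. Resolving it takes an independent, more selective manipulation.

Evidence for this collateral loss is limited and comes from young ferrets. Rats may show different losses or none, so repeat these steps for each new reagent and age.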